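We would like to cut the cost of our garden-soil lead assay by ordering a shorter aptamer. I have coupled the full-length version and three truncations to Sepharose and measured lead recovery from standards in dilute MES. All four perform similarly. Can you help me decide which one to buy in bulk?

Normally you would buy the shortest sequence with good recovery, but in dilute MES even an inactive truncation can retain lead nonspecifically. Rank them again with that background suppressed. For 30 mg beds, equilibrate and load at 4 °C in 5 mM MgCl₂, pH 6.0, and wash with 5 mL of the same cold solution before EDTA elution. Include cadmium, cobalt and a poly-T bed. Order the shortest version that sheds both competitors while recovering far more lead than poly-T, taking 80% versus 10% as a rough guide.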